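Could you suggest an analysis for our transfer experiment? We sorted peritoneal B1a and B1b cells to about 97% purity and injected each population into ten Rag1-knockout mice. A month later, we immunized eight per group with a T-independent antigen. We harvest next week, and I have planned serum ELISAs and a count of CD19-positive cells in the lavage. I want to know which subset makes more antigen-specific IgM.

Count B1a and B1b cells separately in every recipient, and relate that animal's specific IgM to each count. Over several weeks, mice given B1a cells can acquire many B1b cells through CD5 loss or contaminant outgrowth, while B1b recipients tend to stay mostly B1b. Both groups may then respond equally despite a real subset difference. Dividing by CD19-positive cells leaves that mixture hidden.

1. Collect paired serum and lavage from each mouse, and count the live lavage cells.
2. Gate B1 cells as CD19-positive, IgM-high, IgD-low, CD43-positive and CD23-negative. Only then split by CD5, placing the boundary with a staining control and intact wild-type cells.
3. Multiply live lavage cells by each subset's fraction of live cells. Plot these numbers by transfer group before looking at titers.
4. Measure specific IgM, plus total IgM to confirm functional reconstitution.
5. Plot specific IgM against each count, marking the groups. Calculate Spearman correlations and inspect trends within groups, because group differences alone can create a pooled correlation.
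6. With enough mice and counts that are not strongly correlated, fit log(specific IgM) = a + b × log(B1a + 1) + c × log(B1b + 1), and compare b with c. Otherwise, stay descriptive.

If the sorted phenotypes held, your group comparison stands. If B1a recipients became mixed and titers follow B1b numbers in both groups, CD5-negative cells probably drive the response. Should total B1 number predict titers equally well, overall engraftment may be the explanation.

Responding cells can move to the spleen and lose CD5, so also count splenic antibody-secreting cells and stain your unimmunized recipients. Distinguishing conversion from outgrowth would require congenic or allotype-marked donors.

The evidence for this drift is limited and laboratories disagree, so let your step 3 plot tell you whether it happened here.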